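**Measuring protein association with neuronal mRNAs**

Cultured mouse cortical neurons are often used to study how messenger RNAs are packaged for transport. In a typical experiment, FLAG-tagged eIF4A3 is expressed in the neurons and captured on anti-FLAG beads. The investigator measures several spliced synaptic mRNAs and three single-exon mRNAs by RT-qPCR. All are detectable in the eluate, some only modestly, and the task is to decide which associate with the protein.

It is tempting to let the single-exon messages define zero, because splicing deposits the exon junction complex. In human cells, however, eIF4A3 and Casc3 also crosslink to this class, though less strongly than to spliced RNA. A reference bound at three times background would make every target appear about three times less enriched.

Obtain the baseline from neurons lacking the fusion, processed with the same amount of anti-FLAG beads. Assay every amplicon in both inputs and both eluates, including reactions without reverse transcriptase. Calculate recovery as 100 × f × 2^(Cq_input − Cq_IP), with f being input volume divided by the volume immunoprecipitated. A transcript's enrichment is its recovery from tagged neurons divided by its recovery from untagged neurons. Report both values, and analyze log ratios across independent cultures.

Human crosslinking does not establish the size of the bias in mouse neurons, and some laboratories find individual intronless messages negative. Test each candidate by asking whether its recovery resembles the untagged control and remains unchanged when the tagged protein is depleted.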